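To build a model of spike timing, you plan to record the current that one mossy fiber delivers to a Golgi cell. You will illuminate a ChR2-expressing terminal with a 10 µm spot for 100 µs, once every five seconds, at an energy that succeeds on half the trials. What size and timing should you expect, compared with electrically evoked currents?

Model answer: The stimulus only just activates the structure that generates the response. Under such conditions, reaching threshold can be slow and erratic, and need not yield full output.

Weak photocurrent probably depolarizes this terminal gradually, limiting calcium entry. Successes may therefore resemble miniature currents, around 40% of unitary size, and arrive several milliseconds late with large jitter. The model would inherit a falsely weak, imprecise synapse.

Because laboratories differ on this effect, test for it by stepping energy upward, with 80–100 trials per level and a search window of at least 10 ms. Take the model's parameters at the lowest energy where success amplitude and failures have plateaued. There, expect roughly 100 pA, 1–2 ms latency and 0.1–0.2 ms jitter, and rely on the small spot to keep the input single.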